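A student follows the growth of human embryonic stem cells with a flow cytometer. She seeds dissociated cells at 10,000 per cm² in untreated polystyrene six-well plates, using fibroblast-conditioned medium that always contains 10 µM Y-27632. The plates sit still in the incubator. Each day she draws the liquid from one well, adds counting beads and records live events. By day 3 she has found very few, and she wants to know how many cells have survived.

A count of the liquid includes only unattached cells, and under these conditions human embryonic stem cells attach even to untreated plastic.

**1. Where are her cells likely to be, and why?**

They are probably growing separately on the well floor. Sustained ROCK inhibition by Y-27632 weakens their myosin II-dependent junctions and, in conditioned medium, also permits attachment. Few events therefore need not mean poor survival.

**2. How should she obtain the count?**

She should inspect the floor by microscope, since this behavior is documented by only one laboratory. She should then save the liquid, release the attached cells with trypsin-EDTA, and add the live counts from both fractions. Staining for Oct3/4 and Nanog helps check their identity, because scattering need not mean differentiation.

**3. Would the same dose give the same arrangement in any culture?**

No, because surface and medium act together. In mTeSR, cells fail to attach to untreated plastic but do attach to poly-D-lysine. On Matrigel in conditioned medium, they remain in colonies at 10 µM.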